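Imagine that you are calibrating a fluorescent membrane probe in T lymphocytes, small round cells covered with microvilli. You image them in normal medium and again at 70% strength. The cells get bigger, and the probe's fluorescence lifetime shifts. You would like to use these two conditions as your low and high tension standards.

These readings arise as water enters, the surface rearranges, and the dye responds to its surroundings. Notice that none of this requires higher tension. Microvilli can give up stored membrane, so your two standards might have the same tension. Estimate the area ratio by raising the volume ratio to the two-thirds power. If the reserve easily covers it, expect little change. Then pull tethers before and after dilution, with an isotonic sham, and accept the high standard only if force rises. Labs disagree on this response, so test your own lymphocytes.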